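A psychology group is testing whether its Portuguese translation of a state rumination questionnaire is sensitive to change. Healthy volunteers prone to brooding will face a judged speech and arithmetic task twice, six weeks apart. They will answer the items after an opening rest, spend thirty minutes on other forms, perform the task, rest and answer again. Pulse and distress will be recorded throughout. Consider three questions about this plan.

1. What is the usual check, and its flaw?

Analysts expect scores to exceed baseline whenever pulse and distress rise. On repetition, reliable rumination increases can almost disappear despite both rising, making a sound translation look insensitive.

2. Would a third finishing reliably below baseline demonstrate reversal?

No. Scores may fall during the paperwork, masking a subsequent rise.

3. What should the group change?

It should also rate rumination immediately before the task and check both baselines at each visit. The dip is unconfirmed for second visits alone, so it needs measuring.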